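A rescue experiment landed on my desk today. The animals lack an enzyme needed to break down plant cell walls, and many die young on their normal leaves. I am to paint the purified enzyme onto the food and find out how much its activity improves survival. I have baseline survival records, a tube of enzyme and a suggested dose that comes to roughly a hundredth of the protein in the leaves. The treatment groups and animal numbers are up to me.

A hundredth sounds negligible, but most of that leaf protein is behind walls these animals can barely open. Whatever I paint on is available immediately. Even boiled enzyme could save some of them, and a comparison with vehicle alone would credit that to catalysis.

I therefore need vehicle, active enzyme, boiled enzyme and an equal mass of unrelated protein, all in one wetting agent. A breakdown-product group will tell me whether the product itself feeds them.

Above all, I must size for both protein controls landing partway up. I will start at the midpoint, try values on either side, and use the smallest gap that matters. For survival proportions a and b, each group needs about 7.85 × [a(1−a) + b(1−b)]/(a−b)² animals for 80% power at two-sided 5%. Housing m together with correlation ρ multiplies that by 1 + (m−1)ρ. The evidence for partial rescue is limited, so a pilot would help.

After verifying activity and inactivation, I will use a cage-adjusted Cox model, reading catalysis from active versus boiled and the protein benefit from unrelated protein versus vehicle.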